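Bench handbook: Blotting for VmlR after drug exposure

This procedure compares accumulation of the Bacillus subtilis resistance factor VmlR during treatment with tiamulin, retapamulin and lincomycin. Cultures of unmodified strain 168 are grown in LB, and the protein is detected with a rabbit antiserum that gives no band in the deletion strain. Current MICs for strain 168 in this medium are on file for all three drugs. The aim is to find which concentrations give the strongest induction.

1. Use the MICs on file. Parent, tagged and knockout strains need comparing on every drug when the protein carries a tag, which can weaken resistance unevenly between analogues. Here the antiserum detects native protein, so these MICs already describe the cells being treated.
2. Prepare a dilution series below each MIC, because the drugs may induce at different doses.
3. Record growth while sampling, since inhibited translation can weaken the band.
4. Normalise to total protein and compare with untreated cells, so that loading differences are not read as induction.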